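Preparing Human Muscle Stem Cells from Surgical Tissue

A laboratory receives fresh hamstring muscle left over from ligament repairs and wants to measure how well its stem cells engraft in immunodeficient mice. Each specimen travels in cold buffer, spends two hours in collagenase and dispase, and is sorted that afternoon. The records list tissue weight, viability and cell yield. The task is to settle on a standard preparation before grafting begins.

Warm digestion activates the stress kinases p38 and JNK, pushing muscle stem cells towards activation and death. Same-day grafting does not avoid this, and chilling afterwards is too late.

Inhibit both kinases from harvest and digest for only about 40 minutes. Full strength is 10 µM SB202190 plus 2.5 µM SP600125, added that day from DMSO stocks. Use one-tenth strength for transport and washes, and full strength for digestion, red cell lysis, staining, sorting and collection.

After 20 minutes at 37 °C, let the fragments settle and move the upper phase into ice-cold buffer with full-strength inhibitors. Give the fragments fresh digestion solution for 20 minutes more, then pool and filter. Sort live, lineage-negative cells positive for CD29, CD56 and α7-integrin. Unlike their mouse counterparts, they are CD34-negative.

The human evidence is thin and does not separate the effect of the drugs from that of shorter digestion. Split a specimen, digest both halves equally long, and give one only DMSO. Compare viability, yield per gram and eventually engraftment.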